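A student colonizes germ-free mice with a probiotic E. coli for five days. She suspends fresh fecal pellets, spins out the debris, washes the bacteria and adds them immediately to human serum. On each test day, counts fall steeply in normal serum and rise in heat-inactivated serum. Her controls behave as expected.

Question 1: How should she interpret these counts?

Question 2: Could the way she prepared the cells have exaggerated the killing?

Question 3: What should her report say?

Answer 1: She should accept them as showing complement sensitivity, since killing disappears when the serum is heated.

Answer 2: There is no reason to think so. False reassurance arises when cells are first grown in rich broth such as LB, because some strains killed after LB multiply in serum after minimal-medium growth. Her bacteria came directly from the gut, which is the state that minimal medium is meant to approximate.

Answer 3: It should give CFU(t)/CFU(0) for both sera as usual and conclude that cells from these mice are killed by complement.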